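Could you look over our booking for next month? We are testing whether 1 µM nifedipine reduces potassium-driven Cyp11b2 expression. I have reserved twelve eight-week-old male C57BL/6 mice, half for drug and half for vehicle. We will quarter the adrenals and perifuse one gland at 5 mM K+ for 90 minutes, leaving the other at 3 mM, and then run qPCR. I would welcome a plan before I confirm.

Switch the reservation to females. Your potassium step should roughly double Cyp11b2 in their tissue, whereas male fragments will probably stay at baseline, leaving you unable to tell whether nifedipine blocks induction. Feed a diet below 0.02% potassium overnight, an established step whose necessity remains untested. Run vehicle animals first, and confirm that the stimulated gland comes up about one normalized cycle earlier than its partner. Then compare that shift between nifedipine and vehicle. Data on males are sparse, so any you keep should be piloted separately against females.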